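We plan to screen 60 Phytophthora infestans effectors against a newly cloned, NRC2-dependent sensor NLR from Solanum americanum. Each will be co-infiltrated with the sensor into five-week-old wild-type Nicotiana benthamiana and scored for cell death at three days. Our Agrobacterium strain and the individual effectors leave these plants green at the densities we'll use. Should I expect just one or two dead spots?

Toxicity from the bacteria or effectors is the usual concern, but your green leaves dispose of that. I'm more interested in the fact that you are building one signalling switch from the parts of two species. A component that rests quietly beside its own partners can turn on a stranger's with no signal present, and the output then says nothing about the input.

Your sensor will be paired with N. benthamiana's NRC helpers. If they suit each other, you may get your one or two spots. If the sensor activates them unprompted, all 60 will die, and you might discard a real resistance gene as faulty. Some S. americanum sensors do this, although nobody knows how many, and a weaker promoter may not stop it.

First express the sensor alone in wild-type and nrc2/3/4 knockout plants. Death only in wild type implicates the resident helpers, which you should then replace. In the knockout, test S. americanum NRCs with and without the sensor, starting with NRC2. Choose one that stays quiet but supports death with a known sensor and effector. Then screen in the knockout, delivering sensor, chosen helper and one effector to each spot at a starting OD600 of 0.2, with sensor plus helper as your negative control.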